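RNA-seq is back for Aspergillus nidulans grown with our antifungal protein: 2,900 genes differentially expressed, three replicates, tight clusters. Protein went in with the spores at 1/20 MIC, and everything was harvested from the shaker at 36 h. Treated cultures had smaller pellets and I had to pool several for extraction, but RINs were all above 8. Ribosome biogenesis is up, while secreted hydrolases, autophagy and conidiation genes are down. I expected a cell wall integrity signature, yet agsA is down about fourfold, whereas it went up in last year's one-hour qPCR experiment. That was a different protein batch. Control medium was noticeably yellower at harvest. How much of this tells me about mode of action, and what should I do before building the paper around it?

Probably little so far, because you are most likely comparing a delayed, still growing culture with a starving control. High ribosome biogenesis with low hydrolases, autophagy and conidiation fits that, as do the smaller pellets and paler medium. Some antifungal proteins added with the spores inhibit shaken cultures far below their plate MIC, so 1/20 may have been a severe dose. Tight clusters only show that the difference is reproducible.

The agsA result could reflect culture age or adaptation. Genes induced by a brief pulse can be repressed under continuous exposure, so it doesn't contradict induction at one hour. Batch differences are a less likely explanation.

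1. Measure glucose and pH in any saved medium. Glucose remaining only in treated cultures would strongly support the growth stage explanation.
2. Follow dry weight, glucose, brlA and agsA in both conditions from 12 to 48 hours. If untreated cultures resemble your treated samples at matching biomass, the signature is mostly delay. If inhibition is severe, titrate down in the same flasks before any further continuous exposure.
3. Compare the batches by MIC and, if any old protein remains, by the one-hour agsA assay.
4. Repeat the RNA-seq on a 14 to 16 hour culture, split and treated for 30, 60 and 120 minutes, with matched buffer controls. Choose a dose that slows growth without lysis, and check by qPCR before sequencing.
5. Test the wall hypothesis independently through MpkA phosphorylation and mpkA or rlmA mutant sensitivity, with caspofungin as a comparator.

Build the paper on the early response, and keep this dataset as supporting evidence on prolonged exposure.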